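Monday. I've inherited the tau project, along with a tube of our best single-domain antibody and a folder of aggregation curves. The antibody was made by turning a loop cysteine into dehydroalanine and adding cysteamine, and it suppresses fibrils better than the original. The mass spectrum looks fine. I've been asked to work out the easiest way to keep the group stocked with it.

Ordinarily I'd encode lysine, but that only copies charge and approximate size. This chemistry also scrambles the alpha carbon's configuration and might shift the loop, so I could end up stocking an antibody with no advantage. The precedent is slim and the cause unsettled, which means I need my own test.

I'll dilute four proteins side by side: original, adduct, lysine variant, and lysine variant given the full treatment, in case handling explains the gain. Unless lysine matches in dose response and kinetic mechanism, I'll keep expressing the cysteine precursor and modifying it.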